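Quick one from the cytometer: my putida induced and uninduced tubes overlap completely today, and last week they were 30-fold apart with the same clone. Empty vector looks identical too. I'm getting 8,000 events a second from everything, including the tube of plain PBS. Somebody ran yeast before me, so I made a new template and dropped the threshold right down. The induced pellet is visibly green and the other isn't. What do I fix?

Fix the threshold. At 8,000 events a second from plain PBS, you're almost certainly recording electronic noise and tiny particles, which swamp the bacteria and make every tube look alike. The green pellet says your induction worked, so keep those samples on ice while you sort out the settings.

The quickest route is to reload last week's template, or copy the threshold and voltages from one of last week's FCS files. A new template may have inherited the yeast voltages, which are usually too low for bacteria. If you have to start over, put FSC, SSC and GFP on log scales and trigger on SSC. Run freshly 0.22 µm filtered PBS at low flow and raise the threshold until you see no more than about 100 events a second. Then run induced cells, at roughly a 1:1,000 dilution of an OD 1 culture, and adjust the scatter voltages until they form a distinct cloud clear of the threshold. Recheck the PBS after any voltage change.

If you can't find the cloud, temporarily trigger on GFP with the induced tube and see where those events fall in scatter. Switch back to SSC before recording, or you'll miss the dark cells. Gate on that cloud, set the GFP voltage so that both empty vector and induced cells are on scale, and check that a twofold dilution roughly halves the event rate.

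If PBS still runs high at last week's settings, suspect dirty buffer, a bubble or carryover from the yeast. Try fresh buffer, prime the flow cell, and run the core's cleaning cycle, typically five to ten minutes of 10% bleach followed by water. If that fails, ask the staff to check the sheath filter and run QC beads, and get today's comparison from washed cells in a plate reader.

Once the separation is back, rerun all the tubes, since today's files probably contain few real cells, and save the template under your own name.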